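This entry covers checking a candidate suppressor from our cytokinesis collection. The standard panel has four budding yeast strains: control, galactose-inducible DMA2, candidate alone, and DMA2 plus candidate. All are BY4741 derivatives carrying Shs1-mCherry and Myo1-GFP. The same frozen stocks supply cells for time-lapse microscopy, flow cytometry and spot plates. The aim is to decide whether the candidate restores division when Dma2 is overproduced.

1. Check the parent strain. In W303, Bud4 is truncated, and repairing it to film split septin rings can change whether a suppressor restores division, so both alleles must be tested there. BY4741 comes from S288C and already has full-length BUD4. Nothing needs repairing, and every assay uses the same stocks, so proceed with the four strains.

2. Confirm that DMA2 induction alone impairs cytokinesis, because rescue can only be judged against a real defect.

3. Film about every two minutes. Record collars as split, cleared or persistent, and record myosin constriction separately, since septins can disappear without forming two rings. Rebudding distinguishes failed cytokinesis from mitotic arrest.

4. For cytometry, add galactose 30 minutes before G1 release and sample into the second cycle. A returning 1C peak shows division, while accumulating 4C shows replication without separation.

5. Spot dilutions on glucose and galactose. These measure proliferation over days, which can occur despite slow division.

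6. Combine the readouts as usual, since they describe the same genotypes, and report which steps are rescued in BY4741.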